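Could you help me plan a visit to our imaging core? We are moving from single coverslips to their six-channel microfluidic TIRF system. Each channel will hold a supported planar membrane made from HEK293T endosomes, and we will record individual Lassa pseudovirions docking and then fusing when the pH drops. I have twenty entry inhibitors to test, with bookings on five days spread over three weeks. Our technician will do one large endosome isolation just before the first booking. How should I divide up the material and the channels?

Tell your technician now that the endosomes must be stored at 4 °C and never frozen, and reserve refrigerator space at the core. Five aliquots at −80 °C would be convenient, but thawed endosomes can form malformed membranes that dock particles normally and no longer support fusion. Every channel would seem to contain an excellent inhibitor. The vesicles must spread into a working bilayer in a flow cell just as on a coverslip, and a control that exposes the damage cannot undo it.

Then arrange the rest as follows.

1. Move all bookings to within two weeks of the isolation, or order a second isolation for the third week. Form membranes from the refrigerated stock as you need them. Biological replicates also require separate isolations.
2. While the stock is fresh, confirm that it forms smooth membranes in the channels. Record baseline efficiency as fused particles divided by docked particles.
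3. Reserve a vehicle channel in every session, and repeat both checks. If particles dock there but hardly fuse, inspect the membrane and ask whether the tube froze.
4. Calculate inhibition as 1 − (treated efficiency / vehicle efficiency), using the same day and preparation. Expect refrigerated material to lose about a quarter of its fusion permissiveness over two weeks, a loss that the fresh baseline would wrongly credit to your compounds.
5. Let the current vehicle efficiency determine how many particles you image. A drop of a quarter calls for about a third more docked particles. The decline may not be steady, and a much larger one calls for new endosomes.

The evidence for this storage window is limited, so use the expected loss only for planning and never to correct data. If freezing becomes unavoidable, first compare a small thawed portion with unfrozen material from the same isolation, checking both smoothness and fusion.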